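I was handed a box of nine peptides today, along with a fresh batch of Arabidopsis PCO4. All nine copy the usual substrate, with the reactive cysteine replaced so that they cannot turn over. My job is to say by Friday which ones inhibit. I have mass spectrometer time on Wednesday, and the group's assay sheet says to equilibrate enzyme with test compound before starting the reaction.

That equilibration is meant to catch slow binders, but these are unreactive substrate mimics. Given a head start, they can speed PCO4 up several-fold, and I could end up listing an inhibitor as an activator. Binding may leave the enzyme in a more active shape that outlasts the mimic, though that is unproven. Would a matched vehicle well save me? It would not, since its enzyme never sees a mimic.

So my calls have to come from wells where candidate and substrate arrive together. I will keep the sheet's order as a separate condition.

1. I will make enzyme, Fe(II) and ascorbate as one double-strength mix, and substrate and TCEP as another.
2. Each candidate goes on the substrate side for the main screen and on the enzyme side for the comparison. Both layouts get vehicle and an unrelated peptide.
3. The mixes wait separately for six minutes at 25 °C before I combine equal volumes. I am aiming for 0.1 µM PCO4, 20 µM substrate, 200 µM candidate, 20 µM Fe(II), 1 mM ascorbate and 5 mM TCEP, at pH 8.
4. I will quench into formic acid at 0, 0.5, 1, 1.5, 2 and 5 minutes. Fast wells will curve early, so each condition gets its own linear window.
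5. I will calculate R as candidate rate over the vehicle rate from the same layout.

Anything with a simultaneous R below one by more than control scatter goes on to a dose-response, still added with substrate. If preincubation lowers R, I will flag possible slow inhibition. If it raises R beyond what the unrelated peptide does, I will flag possible priming. I also need absolute rates from freshly diluted enzyme, because a peptide might just stop activity from decaying during the wait.

On Friday I should describe values near one as showing no net inhibition. Those peptides could still bind, with leftover enhancement hiding the effect.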